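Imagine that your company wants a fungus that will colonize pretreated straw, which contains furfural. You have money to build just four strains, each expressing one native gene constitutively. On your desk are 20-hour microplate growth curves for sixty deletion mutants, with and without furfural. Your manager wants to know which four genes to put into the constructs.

Your constructs can only be as good as your candidate list, and those curves may leave good genes off it. A deletion can behave like wild type in a well yet struggle on furfural agar. We have few examples and no established mechanism, so check your own collection by growing all sixty both ways.

Calibrate a moderate and a strong dose for each format, keeping the carbon source fixed. Spot equal inocula in three independent replicates, with wild type and furfural-free controls. Then be patient, because nothing may move for almost two days. Write down that delay, and fit the radial growth that follows.

Now ask what fraction of its untreated rate each mutant retains, and divide by the fraction wild type retains. Anything reliably below one stays, whatever the reader said. So does anything with a repeatable furfural-specific defect in germination, lag or liquid yield.

Complement those hits where you saw the defect, and retest them on straw. Then choose your four, and test whether constitutive expression actually helps.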